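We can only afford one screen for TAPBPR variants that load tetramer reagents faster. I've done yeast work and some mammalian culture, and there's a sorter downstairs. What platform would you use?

I'd use mammalian surface display and sort directly on fluorescent peptide loading. Yeast handles larger libraries, but the straightforward yeast screen selects for MHC-I binding, and tighter binders can be slower catalysts. Sorting full-length TAPBPR for HLA rescue in tapasin knockouts is also risky, since editing-defective variants can pass, probably by chaperoning nascent HLA.

1. Express the tagged TAPBPR luminal domain, surface-anchored by the HLA-G transmembrane domain, in TAPBPR knockout 293 cells carrying your target HLA allele.
2. Before buying the library, check that a pilot sort separates wild type from the nonbinding TN5 mutant. Try 10 nM to 1 µM peptide for 5 to 15 minutes, aiming for about 20% of maximal loading with wild type.
3. Make 1,000 to 3,000 variants around the MHC-I interface and editing loop. Deliver them by lentivirus at an MOI below 0.3, keeping at least 500 cells per variant.
4. Pulse with peptide, wash cold and collect the top 2 to 5% at matched TAPBPR and HLA levels, so you don't just select for expression. Sequence the input and duplicate sorts.
5. Test five to ten hits as soluble proteins on your actual tetramer monomers, because membrane tethering can flatter weak variants. Check that they also let go after loading.

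Yeast becomes the better choice if wild type barely binds your allele, since affinity is then what you need. If the pilot shows poor separation, spend the money on about 50 secreted variants assayed by fluorescence polarization instead.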